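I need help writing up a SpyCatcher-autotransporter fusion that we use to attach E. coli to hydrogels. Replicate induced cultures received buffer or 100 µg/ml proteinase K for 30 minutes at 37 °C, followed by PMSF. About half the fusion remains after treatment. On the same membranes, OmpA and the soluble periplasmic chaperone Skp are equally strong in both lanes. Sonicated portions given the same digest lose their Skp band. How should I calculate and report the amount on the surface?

You can use the ordinary calculation, which puts about half of your fusion within reach of external protease.

A loss of that size is misleading when the fusion damages the envelope and protease gets into the periplasm. In that case a soluble periplasmic protein declines along with the fusion, even though OmpA may hold steady. Your Skp does not decline, it comes from the same induced cells, and the sonicated portions show that the enzyme would destroy it on contact. There is no meaningful internal loss to correct for.

1. Keep your existing digests. Nothing here calls for colder treatment or reduced induction.
2. Quantify the fusion, OmpA and Skp from unsaturated images, comparing equal amounts of cells and subtracting local background.
3. For each culture, divide the digested fusion signal by its buffer partner to obtain F. The accessible fraction is 1 − F.
4. Report the mean and spread across cultures, with the retention of both control proteins beside them. Use round figures, because densitometry is only semi-quantitative.
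5. Confirm the location by immunofluorescence on unpermeabilized cells, with one control known to be displayed and another kept in the periplasm. If your fusion fails to stain, consider an obscured epitope before rejecting the digestion result.
6. During that microscope session, check cell shape under phase contrast. Note any elongation, as it can reveal stress in cultures that appear to grow normally.

Describe the number as the accessible share of cell-associated fusion. Any surface molecules that resist cleavage will be missed, and any cargo shed during growth would require a separate analysis of the medium. For the manuscript, you can say that approximately half the fusion was digested on whole cells under conditions that fully preserved a protease-sensitive periplasmic protein.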